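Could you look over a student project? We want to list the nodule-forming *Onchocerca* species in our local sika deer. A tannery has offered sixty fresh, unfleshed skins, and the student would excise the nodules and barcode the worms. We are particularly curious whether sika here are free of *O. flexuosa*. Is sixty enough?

More skins would not settle it, so send the student to where the deer are skinned. In red deer, *O. flexuosa* usually remains in the carcass's back fascia while *O. jakutensis* comes off with the skin. Sika may differ, and you need to check. Before trimming, search each skin and its own carcass, covering the back from shoulder blades to sacrum and the thighs. Identify worms from both, then compare species by surface. If only tannery material is available, describe *O. flexuosa* as inadequately sampled and make no claim of absence.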